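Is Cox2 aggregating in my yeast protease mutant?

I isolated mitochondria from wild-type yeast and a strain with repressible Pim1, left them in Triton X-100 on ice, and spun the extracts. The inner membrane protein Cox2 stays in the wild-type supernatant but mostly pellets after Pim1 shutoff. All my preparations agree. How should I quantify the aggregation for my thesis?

First find out whether that pellet survives sonication. Mild detergent can leave easily dispersed material alongside resistant aggregates, especially with membrane proteins. Reproducibility and a soluble wild-type band cannot tell them apart.

Extract both strains at 1 mg/mL, save some input, and divide each lysate. Sonicate one half in the detergent before spinning, starting with eight 5-second pulses on ice. Spin both halves at 20,000 × g for 15 minutes at 4°C. Wash the pellets twice with PBS and dissolve them in the original volume of buffered 8 M urea with 1% SDS. Blot equal volumes and calculate pellet/(pellet + supernatant).

Choose a power that extracts porin and Sod2 while a known aggregating protein stays in the mutant pellet. If excess Cox2 stays there too, aggregation is supported. If it is released, call it detergent-insoluble but sonication-sensitive, which could mean loose aggregates or incompletely extracted membranes. Evidence for this behavior is narrow, so let your own paired samples settle it for yeast. Your present blots show only reduced extractability in Triton.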